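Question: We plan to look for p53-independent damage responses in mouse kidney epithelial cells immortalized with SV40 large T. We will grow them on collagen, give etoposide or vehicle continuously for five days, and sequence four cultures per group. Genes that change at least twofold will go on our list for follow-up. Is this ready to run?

Best answer: Your list depends on a disabled protein contributing nothing during prolonged stimulation. Disabling often leaves a little activity, and a responsive system can turn that little into a large output. Pharmacologists see this with an overexpressed adrenaline receptor carrying an "uncoupling" mutation. It still gives a substantial calcium signal, probably because abundance and amplification make up for the defect.

In your cells, large T is the handicap and five days of DNA breaks supply the stimulation. If enough p53 responds, its targets will enter your list as p53-independent, and you will follow up the wrong genes.

Large T mouse fibroblasts cannot be treated as p53-null: under sustained telomere damage, they induce p53 targets and stop proliferating. For epithelial cells and etoposide this is only a suspicion, so run a pilot first. At your highest dose and full duration, measure Cdkn1a, Mdm2 and Gdf15 by qPCR against vehicle. Use all three, since Cdkn1a alone can rise by other routes. Treat a verified Trp53 knockout of the same line alongside. Induction that disappears in the knockout would show that p53 still contributes, in which case build your list from the knockout.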